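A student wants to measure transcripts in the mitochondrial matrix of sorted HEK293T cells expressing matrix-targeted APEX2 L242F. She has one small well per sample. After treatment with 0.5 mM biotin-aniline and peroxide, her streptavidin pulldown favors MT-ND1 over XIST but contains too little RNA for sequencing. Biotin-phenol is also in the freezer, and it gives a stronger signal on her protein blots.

**What should she change first?** She should raise biotin-aniline to 5 mM for 30 minutes at 37°C, then apply 1 mM peroxide for 10 seconds. The customary dose limits RNA yield, and the concentrated probe alone barely affects viability.

**Why not use 5 mM biotin-phenol?** It captures substantially more off-target RNA, which protein blots cannot reveal.

**How will she know the change worked?** RT-qPCR at both biotin-aniline doses should show higher MT-ND1 recovery relative to input at 5 mM, with no fall in the ratio of MT-ND1 recovery to XIST recovery.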